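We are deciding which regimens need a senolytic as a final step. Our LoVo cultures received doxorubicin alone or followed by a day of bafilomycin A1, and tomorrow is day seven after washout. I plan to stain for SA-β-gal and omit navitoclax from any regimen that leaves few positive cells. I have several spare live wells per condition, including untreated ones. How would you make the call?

Base it on markers independent of lysosomes. Bafilomycin can keep SA-β-gal nearly blank for a week, so you could omit navitoclax where its intended targets remain plentiful.

Give the spare wells EdU for 24 hours. Count EdU-negative cells above the untreated 95th percentiles for both area and p21, and decide from their number per well. Use DNA content above 4C as supporting evidence, and never require blue staining. Evidence across cell lines is thin, so first confirm that this score broadly matches SA-β-gal in your doxorubicin-only wells.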